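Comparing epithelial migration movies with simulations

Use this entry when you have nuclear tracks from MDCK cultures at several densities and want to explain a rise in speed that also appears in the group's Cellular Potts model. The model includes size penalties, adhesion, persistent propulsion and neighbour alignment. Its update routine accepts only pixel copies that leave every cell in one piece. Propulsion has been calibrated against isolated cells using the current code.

The update routine already keeps each cell whole. In Potts models without that property, propelled cells can fragment and cross their neighbours, producing a false speed-up in crowds. That cause is absent here, so take the rise as a real behaviour of the model and proceed with the ordinary comparison.

1. Count the cells in each imaged field and simulate that density. Attachment and growth make seeding density a poor guide to the crowding that cells experience.
2. Discard the equilibration period. Early movement reflects the starting arrangement more than the model's settled behaviour.
3. Calculate speed over intervals of, for example, 50 Monte Carlo steps. Much shorter intervals count boundary jitter as migration.
4. For real and simulated tracks, calculate C(τ) = ⟨e(t)·e(t+τ)⟩, where e is the unit direction of travel and τ is the lag. Leave out lag zero, which equals one by definition, and fit φ·exp(−τ/τp). Look at the fit, because the persistence time τp is only useful if the curve describes the data.
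5. Plot speed and τp against density for both sources. A convincing mechanism should reproduce both trends.
6. Compare clustering and neighbour alignment. Give local streams little weight, since even unsuitable models generate them.
7. Remove alignment, adhesion and other ingredients individually, repeating the density series each time. Losing the rise shows which ingredients it depends on. Alignment can legitimately make intact cells faster.
8. If the model misses a trend, return to the movies before adding rules. Observed protrusions and contacts give each addition a biological basis.
9. Report a successful mechanism as sufficient to produce the behaviour. A simulation cannot exclude alternatives such as soluble signals, which need their own experiments.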